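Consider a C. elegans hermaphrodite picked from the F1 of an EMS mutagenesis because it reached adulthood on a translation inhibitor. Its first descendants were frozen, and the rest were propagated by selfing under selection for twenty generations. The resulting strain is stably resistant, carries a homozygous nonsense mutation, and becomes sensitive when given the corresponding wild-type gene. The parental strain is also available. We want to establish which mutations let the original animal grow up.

The founder was heterozygous for its new mutations. Rescue suggests that the nonsense allele, a, is recessive, so a/+ alone may not explain survival. Suppose the founder also carried b, a recessive loss of function in an essential gene of the same pathway, and that a/+; b/+ animals resist the inhibitor. This is nonallelic noncomplementation.

Selfing produces a/a animals, which resist without b. Now follow b with nothing maintaining it. If a fraction h of fertile animals are carriers, h/2 of all offspring are carriers and h/4 are b/b and never breed. The next carrier fraction is therefore (h/2)/(1 - h/4). Starting from h = 1 gives 2/(2^n + 1) after n generations, or about 6% at five and 0.2% at ten. Selection and linkage slow the decline but need not stop it. A stable, rescuable strain can thus have lost b entirely, which dictates the procedure.

1. Above all, sequence the earliest unbackcrossed descendants with the parent, and save their DNA. Never reject a variant because generation twenty lacks it.

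2. Keep both zygosities, since b cannot become fixed. Its expected allele fraction among fertile animals is h/2, only a third after one generation, so avoid a tight window around 0.5. Include missense, nonsense, splice and frameshift changes, even in essential genes.

3. Map, then apply RNAi to every candidate in wild type on inhibitor, continuing past the first hit. Partial knockdown can uncover essential genes, but a negative result is inconclusive.

4. Recreate a in a clean background and test a/+ and a/a. If a/+ matches the founder, no partner is needed. If only a/a survives, pursue b.

5. Compare a/+; b/+ with each single heterozygote at the original dose. Survival of only the double supports the interaction. Score many animals, since survivors may be rare and weak.

6. Balance b and confirm its presence after thawing.

The arithmetic shows that loss is possible, but direct evidence is scant and its frequency is unknown. Steps 4 and 5 test whether it explains this strain.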